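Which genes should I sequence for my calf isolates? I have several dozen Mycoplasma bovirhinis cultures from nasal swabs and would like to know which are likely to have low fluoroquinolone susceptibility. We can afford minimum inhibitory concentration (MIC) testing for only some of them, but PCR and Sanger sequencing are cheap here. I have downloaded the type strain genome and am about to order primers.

Best answer: Raised MICs typically arise when substitutions accumulate in two drug targets, GyrA and ParC, and a Sanger read reports only the gene your primers bind. Most surveyed Japanese isolates of this species carry a divergent homolog, parC′, usually alongside parC. The relevant substitution is often only in parC′, so type-strain primers give a clean wild-type read and could miss about half your mutants.

1. Search field-isolate genomes with the ParC protein, using tblastn and genetic code 4. Keep divergent hits after excluding GyrA. ParC′ is about 76% identical to ParC, whereas identity within each type is at least 95%. If you find no parC′, sequence the genome of a high-MIC isolate whose parC is wild type or will not amplify.

2. Design separate pairs for gyrA, parC and parC′, giving 450–550 bp products across GyrA codons 70–90 and ParC codons 67–87 (Escherichia coli numbering). Put the 3′ ends on flanking differences between homologs, and confirm specificity by sequencing products from an isolate with both.

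3. Run all three reactions on every isolate. Clone the cultures first, because mixtures combine mutations from different strains and parC′ primers can amplify M. verecundum. One missing homolog is plausible with working controls, but two failures invalidate the test.

4. Predict low susceptibility when a GyrA Ser83 change accompanies a Ser80 change in either homolog. GyrA changes alone can be too common to discriminate. Predict higher susceptibility only if every ParC homolog present is wild type, and measure MICs for other combinations.

5. Spend your remaining MIC budget on a subset that includes parC′-only mutants and predicted susceptible isolates. Expect slight overlap around 2–4 µg/mL enrofloxacin on agar, and investigate unexplained high values for a missed copy.

That check matters because the parC′ evidence is an association from one country, without functional testing. You are predicting MIC groups, and clinical breakpoints are not established.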